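Cold storage can strip a preparation of its fragile activities while sparing the rest. In yeast membranes, the proton pump Pma1 loses activity during frozen storage and, if the cells were also starved, may become undetectable. Other enzymes still respond to the same inhibitor, giving false reassurance that the pump is working.

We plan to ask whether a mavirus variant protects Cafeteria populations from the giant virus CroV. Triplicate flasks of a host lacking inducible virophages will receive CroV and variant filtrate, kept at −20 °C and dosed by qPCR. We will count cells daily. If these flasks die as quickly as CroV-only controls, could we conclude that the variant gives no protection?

This design assumes that something still measurable after freezing is still active, although the hardier component may be supplying the measurement.

| Yeast membranes | Protection experiment |
|---|---|
| Frozen preparation | Frozen filtrate |
| Pump activity | Virophage infectivity |
| Residual enzyme signal | Genomes counted by qPCR |

The error would run towards finding no protection, so a protective variant could be dismissed. Free mavirus-like particles reportedly lose all infectivity when frozen. That report lacks supporting measurements, but it leaves the proposed conclusion unsafe.

Repeat with unfrozen particles, confirming that they multiply with CroV. Membranes can be prepared afresh, but the virophage's original host may release a different mixture each time. For a dependable source, let fresh, CroV-free virophage integrate into your assay host, then clone, sequence and cryopreserve carriers. Induce thawed cells with CroV, amplify once at low dose, filter twice, and test protection within two weeks, keeping the harvest at 4 °C.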